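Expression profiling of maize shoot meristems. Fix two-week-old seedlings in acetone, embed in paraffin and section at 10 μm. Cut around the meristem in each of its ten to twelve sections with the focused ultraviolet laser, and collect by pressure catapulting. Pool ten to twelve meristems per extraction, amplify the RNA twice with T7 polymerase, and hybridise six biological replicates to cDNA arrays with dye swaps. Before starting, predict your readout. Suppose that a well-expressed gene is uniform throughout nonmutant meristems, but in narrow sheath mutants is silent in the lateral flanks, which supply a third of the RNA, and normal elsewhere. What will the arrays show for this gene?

Your cut takes the whole meristem, so each extract averages the flanks with everything else. If the flanks supply a third of the RNA and lose this transcript, its share of the mutant pool falls to two thirds of normal. Normalisation will preserve that difference, provided most other genes are unchanged.

One concern is that the ultraviolet laser damages RNA along the cut, near the very flanks you care about. However, the damaged strip is roughly a few micrometres wide, against a meristem roughly a hundred or more across, and you are cutting around the tissue. Even losing a fifth of the flank RNA would only move the ratio from 0.67 to about 0.71. Most of the flank would have to be destroyed to erase the difference.

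The measurement could also compress the ratio. Two rounds of T7 amplification favour some transcripts and shorten the products, but that bias applies to the same gene in both genotypes and largely cancels. Background and cross-hybridisation on cDNA spots pull ratios towards one, although for a well-expressed gene this should be modest unless it has an abundant close paralogue.

Expect a clear signal in both channels, with a mutant to nonmutant ratio near 0.67, or about −0.6 in log2, perhaps compressed to roughly 0.7–0.8. Six replicates may well resolve that 1.5-fold reduction, but a twofold cutoff would discard it. The arrays cannot distinguish local silence from a modest decrease everywhere, so you would need in situ hybridisation to see the pattern.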